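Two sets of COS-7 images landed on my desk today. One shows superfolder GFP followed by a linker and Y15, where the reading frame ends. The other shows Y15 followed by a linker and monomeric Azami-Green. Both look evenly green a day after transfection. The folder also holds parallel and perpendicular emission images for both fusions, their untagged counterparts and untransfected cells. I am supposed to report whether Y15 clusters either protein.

Closely packed fluorophores exchange energy and depolarize their emission even when the cluster is too small to see. My two evenly green samples could therefore be in quite different states.

I'll remove the untransfected background from each channel, then compute anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is the detector correction. Each fusion gets compared with its own untagged protein.

For Azami-Green, a clear drop would indicate small clusters. I shouldn't expect dots from a monomer, because visible puncta seem to require cargo subunits that bind each other and bridge fibrils. If we want dots, I'll use the tetrameric form.

For GFP, little change would point toward the layout, since Y15 can assemble poorly at the very C-terminus. Before blaming the peptide, I'll make one version with Y15 in front and another with HA directly after Y15. A working version should roughly halve r. The placement rule has little evidence behind it, so the original stays in as a comparator at matched expression, along with a control whose tag is broken by a central proline.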